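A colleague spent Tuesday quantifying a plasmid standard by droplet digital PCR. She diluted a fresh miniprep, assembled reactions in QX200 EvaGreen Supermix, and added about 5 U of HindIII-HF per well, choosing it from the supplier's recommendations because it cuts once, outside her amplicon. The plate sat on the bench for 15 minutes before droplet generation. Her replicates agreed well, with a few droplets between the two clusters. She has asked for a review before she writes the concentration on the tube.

The value should wait, because nothing shows that the plasmid was cut. In this supermix, HindIII-HF can leave most plasmid supercoiled after 15 minutes at room temperature, even though it is recommended. Supercoiled DNA can amplify poorly, giving intermediate droplets and a low count. Replicates would share that error and still agree.

She should prepare two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. One spends 15 minutes on the bench and the other 15 minutes at 37 °C. Both go on an agarose gel beside uncut plasmid and a digest in the enzyme's own buffer. Successful cutting moves the fast supercoiled band to the full linear length.

She should then repeat the measurement under a condition that matches the buffer digest, probably 37 °C before droplet generation, and confirm that warming adds no positives to blanks. If neither matches, she can change enzymes or digest separately and dilute. The evidence for this behavior is limited, so her own gel should decide.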